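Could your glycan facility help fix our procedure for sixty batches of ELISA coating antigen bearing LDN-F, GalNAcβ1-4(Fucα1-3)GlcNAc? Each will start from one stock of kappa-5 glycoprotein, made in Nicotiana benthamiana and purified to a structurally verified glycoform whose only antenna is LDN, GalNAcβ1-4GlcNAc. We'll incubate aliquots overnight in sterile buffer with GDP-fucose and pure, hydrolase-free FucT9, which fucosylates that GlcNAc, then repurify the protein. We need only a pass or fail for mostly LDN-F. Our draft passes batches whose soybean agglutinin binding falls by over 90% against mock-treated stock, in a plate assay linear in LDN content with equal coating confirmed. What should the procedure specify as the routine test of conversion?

The recorded quantity is loss of soybean agglutinin binding, while the required property is the presence of LDN-F. A disappearance assay establishes conversion only if the starting structure has no other plausible way to disappear, so each route needs considering.

Removal of terminal GalNAc would abolish binding without making product. However, the substrate is purified, the enzyme is hydrolase-free and the buffer is sterile, leaving no credible source of that activity. Protein loss during repurification or poor adsorption would also lower the signal, but equal coating is confirmed. Any effect of overnight handling is shared by the mock-treated reference.

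Formation of the wrong product is the next possibility. A mixed glycoform could offer LacNAc for conversion to Lewis X, or contain lectin-binding antennae that react at different rates. Here the verified stock has LDN as its only antenna, and FucT9 with GDP-fucose modifies its GlcNAc to give precisely the target. Any plant core fucose or xylose is common to sample and reference and is not what this lectin reads. LDN consumed therefore corresponds to LDN-F formed.

The remaining link is quantitative. Because the assay is linear in LDN content, a fall exceeding 90% implies that less than about a tenth remains. LDN-F retains terminal GalNAc, but any residual lectin binding to it would understate conversion and could not pass a poor batch. The threshold also leaves a wide margin over "mostly" for ordinary plate error. Mass spectrometry or a product-specific antibody on sixty batches would add detail that the decision does not need.

Specify the soybean agglutinin assay as drafted: pass a batch when binding falls by over 90% against mock-treated stock, with equal coating confirmed. In this defined reaction, that result establishes mostly LDN-F with high confidence, and no additional routine test is needed.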